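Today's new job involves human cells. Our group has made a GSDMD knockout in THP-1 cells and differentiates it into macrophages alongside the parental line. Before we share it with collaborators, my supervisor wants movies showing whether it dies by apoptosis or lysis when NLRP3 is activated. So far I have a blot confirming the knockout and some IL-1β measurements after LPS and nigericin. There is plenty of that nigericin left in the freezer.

The trigger is my biggest decision. In mouse macrophages without GSDMD, nigericin can produce a swollen, necrotic appearance even while caspase-3 and caspase-8 are strongly cleaved. Osmotic disturbance by the ionophore is the likely, unproven explanation. If that happens here, I could describe our line exactly backwards. I'll plan the movies around 5 mM ATP and save nigericin for biochemistry.

Findings differ between labs, though, and THP-1 cells may behave differently. I need a pilot with both triggers to confirm that ATP activates NLRP3 in our cells and to see whether appearance agrees with cleavage of those two caspases.

Then I'll work in this order.

1. I'll prime both lines for three hours with 100 ng/mL LPS. Parental cells will be my lytic reference. Extra wells will get an NLRP3 inhibitor before ATP, since ATP causes blebbing through its own receptor. Passing blebs won't count as death.
2. Two hours ahead of stimulation, I'll add fluorogenic DEVD substrate for caspase-3/7 and 0.1 µg/mL propidium iodide (PI).
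3. I'll take baseline frames, add ATP, and image straight away and every few minutes. Some wells will run past two hours to catch secondary necrosis.
4. Because pyroptotic cells also become DEVD-positive, I need each cell's lag, meaning PI onset minus DEVD onset. There's no validated cutoff, so the parental spread will define simultaneous.
5. I'll call shrinkage and fragmentation with a clearly positive lag apoptosis, even if the cell later bursts. Swelling with simultaneous signals is primary lysis, and I'll list mismatches as ambiguous.
6. I'll cross-check against population curves, dividing positive counts by the count in a detergent-permeabilized well of the same line and density.

The substrate may enter intact cells slowly and shorten my lags. If many shrinking cells end up ambiguous, I'll look for annexin V staining without PI uptake.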